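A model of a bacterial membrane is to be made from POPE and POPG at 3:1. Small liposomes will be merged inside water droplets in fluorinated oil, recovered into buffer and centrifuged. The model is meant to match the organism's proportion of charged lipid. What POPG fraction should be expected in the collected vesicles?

Each lipid's final amount equals its input times its retention. Starting fractions xᵢ therefore become fᵢ = xᵢrᵢ/Σ(xⱼrⱼ), giving 25% POPG only if retentions match. In droplet-fused, pelleted DOPC/DOPG/rhodamine-PE, DOPC and dye persist about a third as well as DOPG. For POPE/POPG, unequal retention is a risk to check.

Obtain r by LC-MS/MS with internal standards, dividing final by initial signals and normalizing to POPG. Inverting for targets tᵢ gives xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), assuming constant retention. If the ratio shifts, pilot that recipe and remeasure composition, size and yield.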